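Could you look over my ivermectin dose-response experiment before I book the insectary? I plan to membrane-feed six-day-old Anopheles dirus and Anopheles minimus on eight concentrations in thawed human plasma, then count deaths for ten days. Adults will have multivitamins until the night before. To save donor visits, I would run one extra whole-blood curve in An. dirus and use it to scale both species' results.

Replacing whole blood with plasma shifts ivermectin's lethality in opposite directions in your species: down for An. dirus and up for An. minimus. Your scaling would push the An. minimus estimate even further from the truth.

1. Book enough donor visits to run both curves in fresh whole blood. Freezing it will not help, as most females refuse it.
2. Restrict vitamins to the 48 hours following emergence, at 5% syrup with 5% sucrose, and then supply 10% sucrose. Your schedule could inflate the An. dirus LC50 by more than half.
3. Dilute the DMSO stock in AB-positive plasma in amber glass, adding one part to 99 parts blood. Saline in plastic can lose much of the drug.
4. Allow only water for 16–20 hours before the meal, and hold engorged females on 10% sucrose afterward.
5. Fit each species separately, estimating baseline mortality alongside slope and LC50.

Early vitamins appear to keep more controls alive, though support is limited. In your first run, raise part of each cohort without them and compare baseline deaths and LC50 values.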